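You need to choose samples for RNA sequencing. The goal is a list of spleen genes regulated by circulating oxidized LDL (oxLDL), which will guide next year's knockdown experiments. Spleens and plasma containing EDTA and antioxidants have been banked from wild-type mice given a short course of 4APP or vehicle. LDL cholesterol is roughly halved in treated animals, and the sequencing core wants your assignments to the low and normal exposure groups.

**Hold the assignments until you have measured exposure.** Treated mice continue to oxidize their residual LDL. If each unit becomes about twice as oxidized while the concentration halves, both groups have the same total oxLDL. Your gene list could then reflect lipid loss or other drug effects while missing the genes you want.

**Test the banked plasma.** Run equal volumes in immunoassays for apolipoprotein B (apoB) and oxidized phospholipids (antibody E06), with native and oxidized LDL standards. Call the treated group low only if E06 signal per mL falls beyond a cutoff set from assay precision and the spread among vehicle mice. Record E06/apoB separately, since it describes oxidation per particle.

**If the groups do not separate, redesign before sequencing.** Add mice lacking the oxidase Nox2, verify that 4APP lowers their oxLDL, and compare drug with vehicle within each genotype, because Nox2 loss has its own effects. Support for this remedy is limited, so pilot it. Before choosing knockdown targets, check that oxLDL restores their expression while native LDL at equal apoB does not.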